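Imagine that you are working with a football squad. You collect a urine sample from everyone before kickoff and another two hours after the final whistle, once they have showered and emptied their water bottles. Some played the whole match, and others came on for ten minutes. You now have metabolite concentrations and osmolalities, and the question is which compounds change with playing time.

Your instinct is to divide by osmolality, so let's try it on a signal stuck at 10 µmol/L. At 1,000 mOsm/kg, you get 0.01 µmol/mOsm. At 250, you get 0.04. You have made a fourfold increase out of water! If the starters drank more, you may have made an effect of playing time too. Would creatinine save you? No, because it dilutes as well.

So ask two questions of every compound first. Can you still measure it in the palest urine? Look at the actual peaks, and count values below the quantification limit in starters and substitutes at both times. If it largely disappears, give up that comparison. Treat the odd nondetect as censored, because filling in a constant builds our stuck signal by hand.

And does it follow dilution? Draw log raw concentration against log osmolality. With a slope near one, you can divide. With a tight horizontal band, study it undivided. Nobody has validated a boundary, so mind the uncertainty, and check within groups, where a real match response is less likely to hide the slope.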